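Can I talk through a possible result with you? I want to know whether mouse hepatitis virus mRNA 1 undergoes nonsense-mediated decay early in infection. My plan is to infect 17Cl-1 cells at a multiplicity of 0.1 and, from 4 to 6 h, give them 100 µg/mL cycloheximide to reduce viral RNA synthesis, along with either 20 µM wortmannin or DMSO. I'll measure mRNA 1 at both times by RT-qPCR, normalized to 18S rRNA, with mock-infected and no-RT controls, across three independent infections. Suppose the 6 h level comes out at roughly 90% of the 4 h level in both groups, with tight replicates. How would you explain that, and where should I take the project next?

Let's draw what NMD needs: a ribosome must translate the RNA and terminate before UPF1 and SMG1 can trigger decay. Wortmannin inhibits SMG1, but cycloheximide at 100 µg/mL stops elongation almost completely. We have therefore blocked NMD in both groups, leaving wortmannin nothing to rescue.

Could we substitute E64d, which suppresses new viral RNA synthesis by blocking replicase polyprotein processing? We should ask whether it also inhibits NMD, but it targets cysteine proteases and leaves translation running, so substantial inhibition is unlikely. With either drug, though, existing replication complexes can keep making RNA and hide some decay.

So we would expect roughly 90% in both groups whether or not mRNA 1 is normally an NMD substrate. Cycloheximide is the likeliest explanation, and the result cannot show that the RNA escapes NMD.

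Next, we should repeat the chase using E64d or, more directly, a polymerase inhibitor such as GS-441524, confirming that synthesis stops. We would compare DMSO with wortmannin, include a known NMD substrate to show that the pathway is active, and confirm with UPF1 knockdown because wortmannin also inhibits PI3K. Slower loss after both interventions would support NMD of mRNA 1.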